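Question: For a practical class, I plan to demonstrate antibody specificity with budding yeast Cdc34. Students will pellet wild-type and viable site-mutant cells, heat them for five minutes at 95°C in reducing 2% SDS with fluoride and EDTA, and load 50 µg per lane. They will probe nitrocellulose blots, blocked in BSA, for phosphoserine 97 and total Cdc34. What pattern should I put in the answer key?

Best answer: The usual worry with class phospho-blots is background from milk, but you are blocking in BSA. I would look instead at the fact that every sample reaches the gel by the same route, and your only check on that route is whether the protein arrives. A preparation can deliver a molecule in good yield without keeping one small feature of it detectable. The recovery control then looks healthy, because it never depended on that feature.

Here the feature is phosphoserine 97, and the control is total Cdc34. Your students may well see total protein in both strains and a phospho band in neither, and decide that the antibody is useless or the site unmodified.

Heating cells in SDS can abolish this particular signal even with phosphatase inhibitors present, whereas glass-bead lysis allows detection without enrichment. Nobody knows why, and it shouldn't be taught as heat removing the phosphate, since the methods differ in several ways.

Before writing the key, split one wild-type culture and freeze both pellets in liquid nitrogen. Extract one as planned. Resuspend the other in 300 µl of cold 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100 and 50 mM NaF with protease inhibitors. Break it with 0.5 mm glass beads for three one-minute rounds, cooling between them, and add loading buffer without heating. Run 50 µg of each on one gel and probe with both antibodies. If only the bead extract shows the phospho band, give the class that method.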